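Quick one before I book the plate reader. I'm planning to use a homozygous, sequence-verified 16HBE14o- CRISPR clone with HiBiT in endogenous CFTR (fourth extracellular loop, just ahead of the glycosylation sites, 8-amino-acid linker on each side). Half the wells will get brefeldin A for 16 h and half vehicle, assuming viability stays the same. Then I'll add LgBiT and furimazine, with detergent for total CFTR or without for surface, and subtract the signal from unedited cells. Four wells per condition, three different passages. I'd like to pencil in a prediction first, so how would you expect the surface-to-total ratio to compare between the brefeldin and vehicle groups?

My first question is whether a tag beside the glycosylation sites could spoil CFTR maturation. It would have to trap nearly all the protein inside to erase the comparison. The fourth extracellular loop tolerates tags well, and the linkers and retained sites make that unlikely. A modest defect would affect both groups.

Next I consider what the reagents do. LgBiT stays outside intact cells, so furimazine entering them doesn't matter. Dilute vehicle and a luciferase-compatible detergent should affect both groups similarly. Brefeldin blocks export from the ER, but it also shrinks my denominator, because mature CFTR turns over while much of the trapped protein is degraded. Could that hold the ratio level? Total would have to fall as fast as surface, which is unlikely while synthesis keeps replenishing the ER pool. Mature CFTR has a half-life of roughly half a day to a day, so 16 hours should remove an appreciable share without emptying the membrane.

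I'd pencil in a lower surface-to-total ratio with brefeldin, at a rough guess 50–80% of vehicle. I expect surface signal to fall clearly and total signal to fall less.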